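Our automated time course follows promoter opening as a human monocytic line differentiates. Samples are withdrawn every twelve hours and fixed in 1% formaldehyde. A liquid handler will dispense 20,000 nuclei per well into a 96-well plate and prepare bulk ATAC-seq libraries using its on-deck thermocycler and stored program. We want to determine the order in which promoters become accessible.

The program's tagmentation step will be set to 55 °C for 30 minutes, with shaking off. Stored methods for native nuclei normally use 37 °C, where those nuclei give stronger transcription start site (TSS) enrichment. Fixed nuclei respond the opposite way, whether pipetted by hand or by robot, and should reach about one and a half times the enrichment at 55 °C. Crosslink reversal will precede cleanup.

Little is known about how widely this holds, so early and late samples will first be processed at each temperature. We will jointly review TSS enrichment (maximum aggregate TSS coverage relative to coverage 2 kb away), mitochondrial share and nuclear reads within a common peak set. A flat result on the last measure will not count against the hotter setting, because it can miss the promoter gain.

All time points will then receive the same temperature, so that shifts in motif accessibility remain interpretable. We anticipate a minor loss at enhancers and a heavier mitochondrial load. Minimum reads per well will equal required nuclear reads / (1 − mitochondrial share).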